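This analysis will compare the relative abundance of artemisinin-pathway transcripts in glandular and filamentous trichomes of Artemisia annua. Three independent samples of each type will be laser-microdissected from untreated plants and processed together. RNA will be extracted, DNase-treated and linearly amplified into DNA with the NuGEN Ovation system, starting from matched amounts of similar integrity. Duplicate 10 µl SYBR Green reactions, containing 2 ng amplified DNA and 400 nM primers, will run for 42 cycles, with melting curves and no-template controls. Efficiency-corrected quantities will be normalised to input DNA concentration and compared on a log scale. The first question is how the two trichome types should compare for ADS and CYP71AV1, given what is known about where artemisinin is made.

I start with what SYBR Green responds to, which is any double-stranded DNA. The threshold cycle reflects ADS or CYP71AV1 template in the amplified material only if the product is the intended one. Both enzymes act early in artemisinin synthesis in the secretory cells of glandular trichomes, so I expect abundant template there and very little in filamentous hairs.

Could normalisation manufacture that contrast? Two nanograms of amplified DNA need not represent equal mRNA, since the cell types may differ in ribosomal and plastid RNA content, and amplification adds some nonspecific product. With matched inputs, similar integrity and joint processing, I would roughly expect a bias of up to a few fold, or one to two cycles. Explaining a hundredfold difference would take nearly seven cycles, meaning that the filamentous product contained almost no mRNA-derived sequence. That is unlikely, and any ordinary housekeeping transcript would reveal it. Sequence-specific amplification bias largely cancels because I am comparing the same target across samples.

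I also wonder what I would see if filamentous trichomes expressed neither gene. The wells might still turn positive, because 42 cycles can reveal primer dimers or a few molecules from neighbouring glands. Melting curves and no-template controls address dimers and reagent contamination, although they cannot identify dissection carryover. Such carryover would shrink the contrast without reversing it. If glands had no enrichment at all, I would instead see both tissues within a couple of cycles of each other.

I expect both ADS and CYP71AV1 to be far more abundant in glandular trichomes, roughly by two or more orders of magnitude, with filamentous signals late or undetectable. The design is adequate to show this. I would report nondetects as a lower bound on the ratio, and would not treat trace filamentous signal as evidence of artemisinin synthesis there.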